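Seeing a protein hold on to spliced RNA in the harsh detergent Empigen, a hasty reader concludes that the two must touch, since indirect associations should wash away. Yet the exon junction complex locks around RNA, and even an indirectly bound subunit stays attached. Physical fastening can carry a signal through a treatment expected to erase it.

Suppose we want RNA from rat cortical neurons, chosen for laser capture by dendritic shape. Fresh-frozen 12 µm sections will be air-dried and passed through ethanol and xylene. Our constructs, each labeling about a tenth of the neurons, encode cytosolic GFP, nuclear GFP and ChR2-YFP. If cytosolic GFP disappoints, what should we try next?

These labels face one harsh treatment with different attachments, and losing a loose one says little about a fastened one. Cytosolic GFP apparently leaks through thaw-damaged membranes, whereas ChR2 probably holds YFP as the locked complex holds its subunit. Blaming the solvents and choosing nuclei would sacrifice the dendrites.

Try ChR2-YFP. Such multipass membrane fusions still outline somata and dendrites in processed mouse dentate gyrus, though rat cortex needs checking. Air-dry a section for five minutes, give it 30 seconds each in 75%, 95% and 100% ethanol and one minute in xylene, and look for dendrites at 40×. Should somata prove sufficient, first pilot soluble EGFP in tissue embedded fresh, keeping sections frozen until rapid dehydration.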